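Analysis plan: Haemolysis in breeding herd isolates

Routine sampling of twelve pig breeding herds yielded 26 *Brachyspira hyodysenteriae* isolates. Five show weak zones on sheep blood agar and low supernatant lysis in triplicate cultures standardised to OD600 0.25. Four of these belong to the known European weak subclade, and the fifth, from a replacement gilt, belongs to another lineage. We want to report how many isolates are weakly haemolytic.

All five will remain unresolved until tested at higher density, because some strains develop strong activity only later in growth. Agreement between plates and triplicates cannot exclude this. We will assay supernatants at OD600 0.25 and 0.55 beside density-matched strong and weak controls, starting with the gilt isolate and one subclade member. The count will include only isolates clearly below the strong control at both harvests. Any that close the gap will be designated strong in capacity and density dependent, whatever their lineage. As 0.55 is provisional, activity still rising there will prompt later sampling.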